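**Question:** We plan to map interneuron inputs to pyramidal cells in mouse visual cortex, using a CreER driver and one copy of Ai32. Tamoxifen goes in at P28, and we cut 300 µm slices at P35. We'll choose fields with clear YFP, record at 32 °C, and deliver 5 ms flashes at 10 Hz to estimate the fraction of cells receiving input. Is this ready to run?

**Best answer:** Look at the gap between turning the gene on and asking its product to work. Recombination only starts production, and a cell can glow while holding too little channel to reach threshold. Any interneuron in that state will make its targets seem unconnected, so your fraction would come out low.

In one spinal dorsal horn line, induced Ai32 gives only subthreshold responses at one week and becomes functional at about three, probably through continued opsin accumulation. That timing isn't established for your cortical cells, but the same allele and a seven-day gap are grounds for suspicion.

You can keep P35 recordings by inducing at P14. In a pilot, hold labelled cells at −70 mV, measure peak current during a 500 ms light step, and plot it against days since tamoxifen to choose a fixed wait. Also count spikes from rest at 0.1, 2 and 10 Hz with your mapping light. Even constitutively expressing spinal populations range from failing at 2 Hz to following 10 Hz, for reasons that remain untested. Begin mapping with ten 5 ms pulses at 0.1 Hz once those reliably fire your interneurons.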